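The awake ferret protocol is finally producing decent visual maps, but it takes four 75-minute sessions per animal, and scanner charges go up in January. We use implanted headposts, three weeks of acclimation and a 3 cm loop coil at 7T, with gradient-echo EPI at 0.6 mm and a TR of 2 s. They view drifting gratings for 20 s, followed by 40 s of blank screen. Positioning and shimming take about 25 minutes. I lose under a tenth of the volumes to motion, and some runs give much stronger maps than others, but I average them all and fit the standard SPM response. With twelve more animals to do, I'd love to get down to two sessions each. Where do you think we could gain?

Your biggest gain is probably in those weak runs. With so little motion, I suspect the ferrets are drowsy or closing their eyes. If half the runs carry no response, averaging halves your effect.

- Add an infrared eye camera, use runs of about five minutes, and rouse or reward between them. Exclude periods by eye state, since selecting on map strength biases the results. If weak runs occur with alert eyes, check the view of the screen and temporal SNR.

- Refit your existing data now. SPM's default response is human, and the ferret's may well be faster. Estimate it with a finite impulse response model, then test it on held-out animals. Weight runs by their residual noise too.

- If that response returns to baseline quickly, shorten the blank to 20 s, which gives 50% more blocks per minute, though a smaller gain in statistical efficiency.

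- Aim for 15 minutes of setup, using a keyed cradle loaded outside the scanner and saved starting shims.

Two sessions would then give 120 imaging minutes against your current 200, so you need about 30% better contrast-to-noise per unit time. Check whether strength declines with run order, and compare reanalyzed two-session halves from each finished animal. Then pilot two ferrets, keeping a third session in reserve. I'd leave the coil and resolution alone.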